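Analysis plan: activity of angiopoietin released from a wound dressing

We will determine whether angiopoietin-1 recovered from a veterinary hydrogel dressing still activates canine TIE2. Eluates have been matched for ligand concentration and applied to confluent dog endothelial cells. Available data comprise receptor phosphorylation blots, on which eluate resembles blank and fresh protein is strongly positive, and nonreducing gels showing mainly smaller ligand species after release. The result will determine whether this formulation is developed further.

The primary endpoint will be the ratio of phosphorylated to total TIE2 within cell-cell contacts. Poorly oligomerized ligand may stimulate only scattered spots along those contacts. Pooling them with the rest of the cell's receptor can make surviving activity look like complete loss, even when fresh protein blots well.

**Treatment.** Canine cells will reach full confluence on coverslips, because the endpoint does not apply to sparse cultures. They will receive eluate for one hour, in a titration starting near 300 ng/mL ligand. Controls will be blank-gel eluate as vehicle, fresh angiopoietin-1, and angiopoietin-2 for recruitment with little activation.

**Acquisition.** Fixed monolayers will be co-labeled for total TIE2, nuclei and the phosphosite corresponding to human Tyr992. One set of nonsaturating microscope settings will serve all samples.

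**Measurement.** A blinded scorer will pick cells at random and outline several hundred contacts per condition without access to the phospho channel. Each outline will yield R = (phospho intensity − phospho background)/(total intensity − total background). The denominator prevents extra receptor at a contact from being mistaken for greater activation.

**Decision.** Each of at least three independent experiments will contribute one mean R per condition. Variation among blanks will define the smallest detectable rise. Eluate that reproducibly exceeds blank will be classed as active. If the accompanying blot remains nearly flat, we will specify weak, junction-localized activity. A finding of inactivity at the tested doses will require negative imaging and valid controls.

**Validation.** Support for this approach comes from a few ligands in human umbilical vein cells overexpressing TIE2. We will therefore verify that fresh ligand raises R in dog cells and that TIE2 knockdown removes the staining. Active eluate will be tested for TIE2-dependent lumen enlargement in fibrin-embedded spheroids before development continues. The report will list cell source, lot and dose, and will treat reduced oligomerization as a possible explanation only.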